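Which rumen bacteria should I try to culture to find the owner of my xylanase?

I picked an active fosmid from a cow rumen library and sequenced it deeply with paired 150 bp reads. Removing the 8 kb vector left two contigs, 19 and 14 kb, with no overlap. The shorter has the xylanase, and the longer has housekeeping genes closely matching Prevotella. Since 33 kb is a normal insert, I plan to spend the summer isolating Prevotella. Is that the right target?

A pair of contigs like yours can arise in two ways. One insert may break in assembly at a repeat or coverage gap. Alternatively, ligation may have formed a circle running vector, first insert, vector, second insert. Short reads merge the identical backbones, and trimming the vector removes the clue. In that case, your Prevotella genes may have nothing to do with the xylanase.

Your total cannot decide this. Lambda packages roughly 38 to 52 kb, and your clone would be 41 kb with one backbone or 49 kb with two. Settle the structure before choosing media.

1. Restreak the clone and work from one colony, since mixed clones can mimic a double construct.
2. In untrimmed reads, count the contig ends that adjoin vector. Two suggest one insert, and four suggest two.
3. Divide median vector depth by median insert depth, expecting about one or two according to backbone number. Coverage bias can mislead, and unbarcoded pools make the ratio useless. Both quick checks are reasoned from geometry and remain unvalidated.
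4. Most importantly, obtain long reads and assemble the whole circle with the vector left in. Require reads crossing each full backbone into unique DNA on both sides.
5. Digest with an enzyme that cuts once per backbone and nowhere else. Expect one fragment for an ordinary clone or two for a double, summing to the assembled length.

If reads or a sequenced PCR product connect the contigs without vector, Prevotella is a sensible target. If vector separates them, classify the 14 kb piece alone and choose your cultures from that result. Annotate each piece separately, watch for truncated edge genes, and subclone the xylanase to check that it explains the activity.

Meanwhile, gene order within each contig is usable, but report their linkage as unknown.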